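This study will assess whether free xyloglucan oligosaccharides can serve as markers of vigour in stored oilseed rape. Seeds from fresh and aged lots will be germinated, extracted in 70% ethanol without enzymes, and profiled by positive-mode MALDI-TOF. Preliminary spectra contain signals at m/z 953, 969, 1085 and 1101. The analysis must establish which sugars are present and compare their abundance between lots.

Peaks 16 Da apart will remain separate variables. Routine adduct grouping would treat them as one sugar, although our instrument cannot resolve potassium replacing sodium (+15.974 Da) from oxidation (+15.995 Da). Grouping could therefore conceal a distinct marker. Direct evidence for oxidation is limited to germinating α-xylosidase-deficient Arabidopsis, so neither explanation will be presumed for rape.

Identities will be established by size-exclusion LC with high-resolution negative electrospray, using metal-free [M−H]⁻ ions. Targets will be 929.299 and 945.294 for Hex₄Pent₂, and 1061.341 and 1077.336 for Hex₄Pent₃. Reducing-end oxidation will be accepted when the heavier partner shows a cross-ring loss of 136 Da in place of 120 Da, yielding 809 or 941, respectively. Features lacking informative fragments will be marked tentative.

Every batch will include an unmodified standard carried through extraction to monitor artificial oxidation. Each form will be integrated independently and normalized to a reference shown to be stable between lots, with sucrose as the first candidate. Results will be reported as relative signals unless standards allow correction for unequal ionization.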